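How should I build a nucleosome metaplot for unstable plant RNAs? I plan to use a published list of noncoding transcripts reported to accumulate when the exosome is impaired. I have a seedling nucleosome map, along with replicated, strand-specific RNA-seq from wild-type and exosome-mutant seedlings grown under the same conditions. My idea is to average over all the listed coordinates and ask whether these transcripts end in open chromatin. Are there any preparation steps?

The main one is to check which entries accumulate in your own mutant. An average cannot tell you whether a dip belongs to the whole class or to a small subgroup.

In budding yeast, about a fifth of the S288c array catalogue of cryptic unstable transcripts is not recovered by RNA-seq of the exosome mutant rrp6Δ. Those entries dominate the catalogue's mild 3′ nucleosome dip, probably because many are misclassified. Transcripts called directly from the RNA-seq have no distinct 3′ depletion. Your plant list could contain a similar subgroup.

Start with the yeast settings:

1. Express coverage per ten million mapped reads and average the replicates for each genotype.
2. At every nucleotide on each strand, compute (mutant + 1)/(wild type + 1).
3. Segment this with a hidden Markov model. One design uses a background state and nine identical transcript states in series, targeting an increase of around twofold or more.
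4. Delete calls arising from snRNAs, snoRNAs, rRNAs or genotype differences between the lines, together with listed entries that overlap them.
5. Join same-strand calls within 450 bp. Reject any shorter than 100 nucleotides or with mean mutant coverage in the lowest third of nonzero values.
6. Mark an entry as confirmed when the overlap with a call reaches 25% of either one's length.
7. Make separate plots for confirmed and unconfirmed entries, in 500 bp windows around each end.

The last step matters most, so examine any difference it reveals. Compare coverage and fold change between the groups to tell faint expression from failure to stabilise, since calling can miss real transcripts. Then redraw the plots without entries near gene ends, and with independently mapped 3′ ends if you can get them, to check for effects of neighbours and boundaries.

Answer your question from the confirmed entries. If their curve is flat, report no well-defined 3′ depletion, and regard a dip confined to the others as doubtful.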